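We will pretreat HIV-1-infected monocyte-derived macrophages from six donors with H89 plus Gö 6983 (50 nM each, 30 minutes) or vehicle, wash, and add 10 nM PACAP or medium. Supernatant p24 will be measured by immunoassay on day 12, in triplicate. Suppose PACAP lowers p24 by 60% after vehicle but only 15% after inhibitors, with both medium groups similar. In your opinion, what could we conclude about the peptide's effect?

Let's set the vehicle-plus-medium wells to 100. PACAP takes them to 40. After inhibitors, the medium wells are still near 100, and PACAP only takes them to 85. We have lost 45 of the 60 points of suppression, or about three quarters.

Could the inhibitors be killing macrophages? Losing enough cells to matter should lower p24 in the inhibitor-plus-medium wells, and those are unchanged. To explain the result, death would have to roughly double p24 specifically in the PACAP wells, or be neatly offset by increased output from survivors. Neither is likely after 30 minutes at 50 nM. The similar medium groups also argue against the inhibitors simply boosting replication.

Next we ask what was actually inhibited. Both compounds compete with ATP and are reversible, and we wash before adding the peptide. Gö 6983 inhibits several PKC isoforms at roughly 10 nM in enzyme assays, so some cellular activity is plausible, particularly if the cells retain it while PACAP signalling begins. H89 usually needs micromolar concentrations to block PKA in intact cells, so its contribution at 50 nM is doubtful. Weak inhibition would have made a negative result hard to interpret, but it cannot explain away the reversal we see. It does limit which kinase we can name, as does giving the drugs together.

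We can conclude that PACAP suppresses HIV-1 output and that most of this effect is sensitive to the inhibitor pretreatment, consistent with signalling through PKC and/or PKA, with PKC the more plausible target at these doses. We cannot say that both are required, or that the remaining 15% is kinase-independent, since blockade may be incomplete. To assign the roles, we would test each inhibitor separately and check PKA and PKC substrate phosphorylation shortly after adding PACAP, using the same washout.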